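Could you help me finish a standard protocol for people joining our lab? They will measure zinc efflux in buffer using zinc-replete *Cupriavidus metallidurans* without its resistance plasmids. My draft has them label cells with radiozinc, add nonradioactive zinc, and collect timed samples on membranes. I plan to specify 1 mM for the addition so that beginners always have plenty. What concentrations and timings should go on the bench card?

The usual instinct is to chase generously, but here it backfires. In these cells in buffer, 1 mM zinc makes initial net tracer efflux roughly 40% slower than 0.1 mM does, so your trainees would see an apparently poorer exporter.

Put this on the card: "Pulse with 1 µM radiozinc for 20 minutes. Take a starting sample, add unlabeled zinc to 0.1 mM, and sample for 20 minutes. Plot the fraction of label retained."

That dose is not expected to halt tracer uptake, so have everyone report the initial decline as net efflux at 0.1 mM.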